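When is a second positive result worth little? In fruit flies, silencing a gene and cutting it in body cells can both produce sick adults, although inherited null mutants are normal. Sickness has many causes, so two unrelated artefacts may be imitating each other. Tests that are open to the same misreading lend each other little support.

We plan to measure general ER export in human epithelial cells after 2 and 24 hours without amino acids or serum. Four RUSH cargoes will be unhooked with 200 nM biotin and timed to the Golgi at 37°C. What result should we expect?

The cargoes correspond to the fly reagents, and lateness to sickness, since slow release and slow transport look alike. Here the tests also share an actual step, so a single problem with biotin uptake or unhooking could delay all four and overstate the defect.

Expect RUSH to be slow at both times, but don't infer that export is. In one epithelial line, differently released and endogenous cargoes slow at 2 hours and recover by 24, while RUSH stays delayed. The reason is unresolved, and our cells may differ. More RUSH cargoes cannot settle it, so proceed as follows.

1. Prepare fed, 2-hour and 24-hour cells for every assay.
2. Add a self-aggregating FKBP cargo, released with 50 µM SLF. Deliver all triggers in each condition's own medium.
3. Add ERGIC-53, SNAP-tagged at its native locus, which needs no trigger. Image every few seconds and use the initial brightening of new peripheral puncta as a proxy for export.
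4. Report starved-to-fed ratios separately, claiming general slowing only when all three assays show it.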